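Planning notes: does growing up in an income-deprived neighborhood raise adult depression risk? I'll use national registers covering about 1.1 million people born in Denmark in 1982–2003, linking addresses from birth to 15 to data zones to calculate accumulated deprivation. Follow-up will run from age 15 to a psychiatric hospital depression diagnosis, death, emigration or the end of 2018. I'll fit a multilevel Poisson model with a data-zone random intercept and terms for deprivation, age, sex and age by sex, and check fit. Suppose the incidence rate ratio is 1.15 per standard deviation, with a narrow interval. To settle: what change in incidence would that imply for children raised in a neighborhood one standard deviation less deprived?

Let's start with the arithmetic: 1 divided by 1.15 is 0.87, or about 13% lower incidence. To read that as the effect of a different neighborhood, we need the children being compared to be otherwise alike.

But families in deprived zones also differ in income, education, employment and parental mental illness, all of which predict depression in their children. These differences mostly push in the same direction, so they won't cancel. Age and sex adjustment leaves them untouched, and the random intercept assumes that remaining zone differences are unrelated to deprivation. A narrow interval and good fit cannot help.

How much would it take? If parental mental illness roughly doubles risk, a prevalence of 20% versus 15% alone gives a ratio of about 1.04. Add household disadvantage and we could plausibly explain much of 1.15.

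So we can say that children from neighborhoods one standard deviation less deprived have about 13% lower hospital-diagnosed incidence. Raising the same children there would probably lower it considerably less, perhaps by only a few percent, and this model cannot supply that figure. We should link parental psychiatric and socioeconomic records, preferably from around birth, and compare siblings with different exposure before offering a causal estimate.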